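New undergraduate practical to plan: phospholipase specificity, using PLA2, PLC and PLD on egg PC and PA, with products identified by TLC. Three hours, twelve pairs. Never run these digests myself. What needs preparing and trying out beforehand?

The main job is finding enzyme amounts that give clear products in 30 minutes, so start trials three weeks ahead.

1. Order bee venom or pancreatic PLA2, Bacillus cereus PC-preferring PLC and Streptomyces PLD, plus LPC, LPA, monoacylglycerol, diacylglycerol and fatty acid standards.
2. Disperse each dried substrate at 2 mg/mL in 50 mM Tris, pH 8, with 0.5% Triton X-100. Add calcium to 2 mM last, since it can precipitate PA. Exclude alcohols, which PLD can use instead of water.
3. Try 0.1, 1 and 5 units per 100 µL at 37 °C. PC should give LPC and fatty acid with PLA2, diacylglycerol with PLC, and PA with PLD. PA should give LPA and fatty acid with PLA2, and change little otherwise.
4. Test the extraction, adding 375 µL of chloroform/methanol (1:2), then 125 µL each of chloroform and 0.2 M HCl. Without acid, much of the LPA is lost.
5. Run 20 µL of lower phase on 10 cm silica plates in chloroform/methanol/acetic acid/water (50:30:8:4), and stain with iodine in the hood. Include a Triton lane, since it stains too. Diacylglycerol and fatty acid run near the front, so resolve them on a second plate in hexane/ether/acetic acid (60:40:1). With bee venom PLA2, check the PA digest on this plate for monoacylglycerol, which can form from LPA, probably through contaminating phosphatase. If it appears, use less enzyme, a shorter digest or a purer preparation.
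6. Aliquot for fifteen pairs, with eight reactions each, including controls without enzyme.

Have a colleague rehearse it within two hours, and photograph their plates for pairs whose digests fail. Hood space is the likely bottleneck.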